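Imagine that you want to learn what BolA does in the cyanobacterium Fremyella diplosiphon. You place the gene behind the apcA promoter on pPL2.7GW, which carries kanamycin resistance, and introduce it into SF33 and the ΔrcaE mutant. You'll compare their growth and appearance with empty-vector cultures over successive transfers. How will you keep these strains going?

You might borrow the dose from empty-vector SF33, fifty micrograms per millilitre. Do that and your overexpressors lyse. Even intermediate doses can fool you by allowing growth for a few transfers first. Why do they die? Perhaps BolA climbs too high, or perhaps resistance is weakened. That question remains open, but we do know what keeps them alive and overexpressing. So watch each transfer for blue or pink pigment leaking into the medium, confirm the extra protein by immunoblot, and grow your liquid cultures at 3.5 micrograms per millilitre for SF33 and six for ΔrcaE.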